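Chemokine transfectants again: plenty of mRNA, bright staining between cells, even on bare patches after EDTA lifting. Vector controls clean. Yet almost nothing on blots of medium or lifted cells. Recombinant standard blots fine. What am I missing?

Your chemokine is probably still on the dish. Many chemokines are basic and bind heparan sulfate in the matrix as soon as they are secreted. EDTA lifts the cells but leaves that matrix behind, which explains the stained bare patches and why both of your blot samples miss it.

Lift the cells as usual, rinse, then scrape the apparently empty surface into hot reducing SDS sample buffer, about 100 to 150 µl per well of a six-well plate. Run this beside equivalent proportions of medium and lifted cells, with vector controls and your standard. Include a well lysed without lifting to show the cells and matrix together. A strong band from the bare dish settles it.

To recover it in solution, wash the matrix with 1 to 2 M NaCl and desalt before loading. Alternatively, grow the cells with about 100 µg/ml heparin for 24 hours, which should shift the chemokine into the medium and reduce the staining between cells. Heparin can interfere with chemotaxis assays and heparin affinity capture, so salt extraction is better if you want active protein.

The medium may also be too dilute to blot directly. Even 10 ng/ml gives only 0.2 ng in a 20 µl lane. Capture 1 to 5 ml of heparin-free medium on heparin-Sepharose and boil the beads in sample buffer, or use an ELISA. Use low-binding tubes, and carry a known amount of standard in vector-control medium through the procedure to reveal losses to plastic or proteases.

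If the dish extract is blank too, stain an extracted well to see whether the material actually came off, and try 8 M urea if it remains. Also titrate the standard down to about 0.1 ng, since a generous load can hide poor sensitivity. If detection is limiting, use a Tris-tricine gel, 0.2 µm PVDF and a short transfer.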